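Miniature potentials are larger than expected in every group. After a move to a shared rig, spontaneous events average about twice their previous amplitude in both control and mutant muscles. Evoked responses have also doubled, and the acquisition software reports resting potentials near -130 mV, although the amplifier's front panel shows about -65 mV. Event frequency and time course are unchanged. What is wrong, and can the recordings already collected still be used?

The acquisition software is almost certainly scaling the voltage channel by twice the correct factor. It reports -130 mV when the amplifier reads -65 mV, and everything else has doubled with it. Probably another user changed the output gain, the gain telegraph is disconnected, or the channel is configured for a different output.

- Connect a model cell and use the offset control to set 0 and then -50 mV on the panel. A 100 mV change in the software confirms the error.
- Match the software scale factor to the output in use, for example 10 mV per mV for a ×10 output.
- Save your own configuration, and compare the two readings at each session.

The recordings should be fully usable. Keep the originals and divide voltages in copies by the measured factor, checking file headers and resting potentials for each session in case settings varied. Then check the following:

- Look for flattened peaks, since clipping cannot be undone.
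- Rerun event detection, because fixed thresholds were effectively halved.
- Reapply resting potential criteria, as a fibre logged at -90 mV was really at -45 mV.
- Recalculate voltage normalisation, summation corrections and input resistance, verifying the current channel too.

Time courses and simple ratios of evoked to miniature amplitude are unaffected.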